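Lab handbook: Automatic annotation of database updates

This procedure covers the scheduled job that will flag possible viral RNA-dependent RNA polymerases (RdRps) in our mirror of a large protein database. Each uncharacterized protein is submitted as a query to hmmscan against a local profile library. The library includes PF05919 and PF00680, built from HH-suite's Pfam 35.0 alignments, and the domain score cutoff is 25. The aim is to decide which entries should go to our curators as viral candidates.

Never flag an entry from the profile name alone. With these settings, the two profiles collect mainly proteins resembling reverse transcriptases (RTs), which can swell the queue roughly tenfold. Both alignments hold RT-like sequences beside their RdRps, and that is the suspected reason. Step 4 matters most.

1. Build a tree from each source alignment, so that its sequences can be grouped by relationship even when they lack annotation.

2. Locate the RdRp group using named RdRps, and the RT group using maturases and group II intron proteins. These known members tell you which branch is which.

3. Run hmmbuild on each group separately. This gives an RT-like protein something better to match than a profile with a viral name.

4. Score every hit against both new profiles, and retain it only if the RdRp score is higher. Passing a cutoff shows resemblance, whereas this comparison shows which family fits better. The procedure has seen practical use, but its loss of true RdRps and its merit relative to stricter cutoffs are unmeasured.

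5. Remove survivors with a strong BLAST match to RT or an RT-like core in PalmScan, because winning the comparison only makes a protein a candidate.

6. Run controls whenever the profiles, release or cutoff change, because the excess is established for the settings above. Use independently verified RdRps, unrelated proteins and diverse RTs, including retrotransposon RTs, all from outside the source alignments. This reveals whether RTs get through, but not why.

7. Act on those controls. If only RdRps pass, omit the split but retain step 5 for RTs the controls missed. If RTs also pass, raise the cutoff where scores separate cleanly. Where they overlap, use competing profiles and confirm that known RdRps survive. If RdRps fail or unrelated proteins pass, repair the search and repeat.

8. Send the remaining entries to the curators as candidate RdRps.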